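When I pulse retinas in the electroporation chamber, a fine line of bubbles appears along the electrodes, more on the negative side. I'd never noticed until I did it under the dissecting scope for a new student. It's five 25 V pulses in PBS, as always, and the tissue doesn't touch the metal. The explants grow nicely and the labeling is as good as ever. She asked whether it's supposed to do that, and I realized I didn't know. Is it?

Yes, it's supposed to do that. The current is electrolyzing the PBS, and it will have been happening all along. Hydrogen forms at the negative electrode, while oxygen and some chlorine form at the positive one. Splitting water gives two volumes of hydrogen for each volume of oxygen, and the chlorine mostly dissolves, so the negative side bubbles more.

With healthy explants and good labeling, there's nothing to change. There are a few useful habits she can take from it:

1. Look for bubbles on every run, because they're a handy sign that current flowed. If there are none, check the leads and liquid level.
2. Use the busier electrode to confirm polarity. DNA moves toward the positive electrode, so the surface you want labeled should face the bubblier, negative side.
3. Clear clinging bubbles with a gentle pipetting between rounds, since a coating of gas reduces the electrode area in contact with the liquid.
4. Keep the tissue off the metal and move it into medium after pulsing, as the liquid briefly turns alkaline next to the negative electrode and acidic next to the positive one.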